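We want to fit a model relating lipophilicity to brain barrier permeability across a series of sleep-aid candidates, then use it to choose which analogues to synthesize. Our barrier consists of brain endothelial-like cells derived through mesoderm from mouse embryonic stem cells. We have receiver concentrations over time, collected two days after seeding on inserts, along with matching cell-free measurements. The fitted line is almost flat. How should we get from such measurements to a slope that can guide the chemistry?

Begin with how a molecule reaches the receiver. It passes through cells or between them, and parallel routes add:

Pe = Pcell + Pleak.

Two compounds therefore show the ratio (Pcell,1 + Pleak)/(Pcell,2 + Pleak), assuming similar leakage. When leakage dominates, this ratio approaches one and the fitted slope approaches zero, whatever the chemistry.

Ions also pass between cells, so transendothelial electrical resistance (TEER) reports on the gaps. In these mouse cells, expect less than half the eventual resistance on day 3 and a plateau of roughly 350–400 Ω·cm² after a week. The two-day peak familiar from human models does not apply. Your slope needs new measurements, made when Pleak is small.

1. Minimize leakage through the substrate. Coat PET inserts with collagen IV (80 µg/mL) and fibronectin (20 µg/mL), as laminin-511 supports only about half the resistance.
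2. Plate 1 × 10⁶ strained cells/cm² in mouse brain endothelial medium containing 5% serum, 5 ng/mL bFGF and 10 µM retinoic acid. Underneath, use equal parts endothelial and astrocyte-conditioned media with bFGF, retinoic acid, 1.4 µM hydrocortisone and, at plating only, 10 µM Y-27632.
3. Renew the media daily, including retinoic acid, and compute TEER = (resistance − blank resistance) × area.
4. Dose once TEER levels off within days 5–10, taking inserts of at least 300 Ω·cm².
5. Divide the receiver accumulation rate by area and donor concentration: Papp = (dQ/dt)/(A × C₀).
6. The filter and cells act in series, so their reciprocal permeabilities add. Hence 1/Pe = 1/Papp − 1/Pblank.
7. Estimate the remaining leak with a size-matched, non-transported control, since the cutoff was set for antibodies. Fit log Pe against lipophilicity, flagging compounds indistinguishable from that control.

The timing rests on a single line, so trust your own curve. These cells are also partly epithelial, so confirm the predicted order in vivo.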